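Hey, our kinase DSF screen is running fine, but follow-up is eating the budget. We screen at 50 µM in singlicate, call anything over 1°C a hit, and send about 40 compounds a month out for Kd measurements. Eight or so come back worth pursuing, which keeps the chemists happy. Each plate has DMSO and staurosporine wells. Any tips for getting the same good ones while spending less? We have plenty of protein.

Add an in-house confirmation round before sending anything out. Your screen is fine, but singlicate hits near 1°C will include noise, and retesting is nearly free.

Rerun all 40 in triplicate at 12.5, 25 and 50 µM, which fits on one 384-well plate with controls. Keep those with reproducible, dose-dependent shifts above three standard deviations of DMSO. Set aside any with distorted curves, high starting fluorescence or a similar shift on an unrelated protein.

First try this on the last two or three months' compounds, whose Kd values you already have, and pick cutoffs that retain the good ones. Don't simply take the biggest shifts, since they rank affinity poorly across series.

If too many still pass, ask your vendor for single-concentration binding and buy full Kd curves only for the best.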